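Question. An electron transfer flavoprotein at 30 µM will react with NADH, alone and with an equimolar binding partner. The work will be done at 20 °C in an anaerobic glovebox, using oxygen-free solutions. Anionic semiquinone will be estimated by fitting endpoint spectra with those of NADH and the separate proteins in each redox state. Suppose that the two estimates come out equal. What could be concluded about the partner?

Model answer. Destruction of the radical by air is the obvious worry, but the glovebox and oxygen-free solutions dispose of it.

The weaker point is that the conversion from signal to amount is assumed to hold in both conditions. When an assumed conversion fails, its error emerges as a result. In pooled gene-knockdown screens, for instance, assuming that log depletion is proportional to generations can create false differences between screens of unequal length.

Here the assumption is that bound and free radicals absorb alike. If bound ones absorb less, the fit will report too few, and a real stimulation could vanish.

Equal estimates therefore cannot show that the partner does nothing, since binding can weaken semiquinone absorbance even as more semiquinone forms. To decide, mix dithionite-generated semiquinone with partner, without further reductant, and compare with the summed separate spectra, allowing for dilution. A rapid drop without partner reduction suggests an optical effect, provided electron paramagnetic resonance (EPR) shows no radical loss. Then count radicals in matched frozen endpoints, with and without partner, by calibrated EPR, and base the conclusion on those counts.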